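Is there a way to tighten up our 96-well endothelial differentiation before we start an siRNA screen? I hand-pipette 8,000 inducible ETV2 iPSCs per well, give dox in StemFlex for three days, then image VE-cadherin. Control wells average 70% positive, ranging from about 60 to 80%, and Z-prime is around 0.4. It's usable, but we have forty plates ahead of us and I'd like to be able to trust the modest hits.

Yes. I'd start with seeding density and induction medium, since both could be holding your average at 70%, and a partial response tends to be a noisy one.

- Try seeding more heavily. Your 8,000 cells are only about 25,000/cm², and conversion tends to be best when wells are nearly confluent at dox addition.
- Compare StemFlex with plain DMEM/F12 during induction. Insulin can reduce conversion, and both StemFlex and E6 contain it. Expect some cell loss without supplements. The benefit varies between labs, so check purity and cell counts in your line. Cross both media with 8,000, 32,000, 64,000 and 96,000 cells and 0.5, 1 and 2 µg/mL fresh dox, which fits on one plate in triplicate.
- Strain to single cells and use a dispenser or electronic multichannel, remixing the reservoir every few columns. Seed in 100 µL of StemFlex with 10 µM Y-27632 the day before dox and leave plates level at room temperature for 20 minutes before incubating.
- Map your existing controls by position. An outer ring suggests evaporation, so fill the edges with PBS, while stripes suggest pipetting. Using only the inner 60 wells adds plates, so check first.
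- Image more of each well and count at least 1,000 cells. If fields within a well differ as much as wells do, sampling may be much of your noise.
- Freeze one large batch of cells, start every run at the same passage after thaw, and reserve single lots of matrix, medium and antibody.

Then run the best condition on three separate days with transfection included, because it adds its own variation, and knockdown or survival may suffer in dense, unsupplemented wells. Use non-targeting siRNA, an ETV2 siRNA that targets your transgene, and a diluted dose of that to mimic a modest hit. Aim for a Z-prime above 0.5, but choose the condition that best resolves the weak control, since saturating ETV2 can hide small effects.

In the screen, spread six to eight negative controls across each plate and normalize within plates. Record nuclear counts too, as siRNAs that change cell number can look like differentiation hits. If Z-prime stays near 0.4, screen in duplicate on different days. Either way, confirm modest hits with at least two independent siRNAs.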